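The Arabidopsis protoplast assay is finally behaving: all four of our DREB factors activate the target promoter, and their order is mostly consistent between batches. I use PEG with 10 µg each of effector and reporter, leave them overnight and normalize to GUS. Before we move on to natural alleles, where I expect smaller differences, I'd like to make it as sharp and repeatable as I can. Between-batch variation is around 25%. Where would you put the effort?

I'd put the effort into effector dose first. Ten micrograms overnight may be near saturation, which would compress the differences between alleles. Try 0.1, 0.3, 1, 3 and 10 µg, topped up with empty vector, and harvest at about 6 and 16 hours. Choose a condition giving a third to half of the maximum, and check that halving the dose produces a clear drop.

Next, make the batch variation cancel out, since 25% is respectable for protoplasts. Run every allele alongside the reference in each batch, with three separate transfections each, and analyze log reporter/GUS ratios with batch as a block. Your existing data will show how much the ratios between factors vary, which is the noise that matters. If that is still 25%, detecting a 20% difference takes roughly a dozen batches, compared with four or five at 10%.

At the bench, use leaves of the same age, harvested at the same time of day, and fix the cell number. Premix reporter and GUS plasmids for the whole series, make PEG fresh and stagger tubes so that exposure times match.

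Plasmid quality can easily mimic an allelic effect, so use two independent preps per allele. Treating a second reference prep as an unknown will show your noise floor. For alleles that do differ, a western will help separate abundance from activity.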